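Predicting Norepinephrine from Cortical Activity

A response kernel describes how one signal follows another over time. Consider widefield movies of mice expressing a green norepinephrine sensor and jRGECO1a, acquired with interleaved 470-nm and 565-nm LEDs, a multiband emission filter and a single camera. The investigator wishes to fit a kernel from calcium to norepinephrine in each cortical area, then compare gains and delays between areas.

A kernel fit treats any shared fluctuation as a relationship, so the predictor must be free of the signal it predicts. This arrangement does not guarantee that. Phosphor-converted 565-nm LEDs carry a secondary emission near 425 nm, which can penetrate a narrow excitation filter. Green fluorescence then enters the calcium frames, bringing sensor and hemodynamic fluctuations with it. Gains may be distorted, and spurious weight at zero lag may shorten apparent delays. Prepare the data in this order.

1. Examine each source's entire spectrum against its filter's out-of-band transmission, particularly where illumination bypasses a dichroic.

2. Unless violet blocking is already verified, place a 450-nm longpass in the 565-nm beam. Record a green-only animal with and without it. A reduction exceeding normal transmission loss identifies a leak, and affected movies should be reacquired. The magnitude is poorly characterized and varies with the sensor. Every later step depends on this test.

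3. Measure both purified proteins and a buffer blank over a range of powers and exposures. With E = power × exposure, set R = E(off-peak)/E(on-peak). For each protein and R, regress blank-subtracted off-peak fluorescence on on-peak fluorescence. Use the slope, C, at the experimental R.

4. Compare the two directions. Residual green in the red frames should be slight. Red in the green frames can remain at several percent, since the longpass does nothing about direct excitation by blue light.

5. Form F470(corrected) = F470 − C(red) × F565, and then compute ΔF/F. This expression disregards hemoglobin absorption and increases noise, so it is best omitted when contamination is minor.

6. Recalculate the cross-correlation over several values of C. A negative trough at zero lag points to overcorrection. Choosing C to abolish correlation would erase real physiology. Questionable features call for a ligand-insensitive green control.

The kernels can then be fitted. Photoswitching of jRGECO1a is a smaller concern, arising mainly under unusually intense blue light.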